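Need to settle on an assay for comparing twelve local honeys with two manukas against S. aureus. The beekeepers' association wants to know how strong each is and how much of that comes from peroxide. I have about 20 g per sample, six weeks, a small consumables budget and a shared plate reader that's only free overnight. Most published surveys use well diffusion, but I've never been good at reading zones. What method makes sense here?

I'd use broth microdilution MICs, with and without catalase. There are no zones to judge, you can read the plates by eye, and it's more sensitive than well diffusion, which often scores weaker honeys as inactive.

Mix each jar well, make a fresh 50% w/v stock (2.5 g made up to 5 mL, allowing for the honey's volume so the broth ends up single strength) in cation-adjusted Mueller-Hinton broth, and filter it at 0.22 µm. Avoid heat and strong light, which damage the peroxide-generating enzyme. Doubling dilutions are too coarse for ranking honeys, so try final concentrations of 2, 4, 6, 8, 12, 16, 20, 25, 30 and 40%. Use 200 µL wells with about 5 × 10^5 CFU/mL of a reference strain such as ATCC 29213, and incubate for 20 hours at 37°C in an ordinary incubator. The MIC is the lowest concentration that stays clear. An evening OD600 reading is a useful extra, provided you subtract uninoculated blanks for honey colour.

Run the paired series on the same plate with fresh, filtered catalase at about 1,000 U/mL final. Include growth and sterility controls with and without enzyme, and check that it rescues growth in an inhibitory dose of hydrogen peroxide. Also run an artificial honey (40% fructose, 33% glucose, 7% maltose, 2% sucrose and 18% water by weight) to show what sugar alone does.

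Spend the first week piloting two local honeys and a manuka, then do three runs on separate days. That takes about 10 g per sample and 25 to 30 plates with duplicate wells, leaving room for repeats.

Give the beekeepers both median MICs and the fold change. A rise from 6% to 25% with catalase means the activity depends mostly on peroxide, whereas the manukas should barely shift. Catalase can also partly weaken manuka's methylglyoxal, so before crediting any shift in those two to peroxide, check whether artificial honey with a matching methylglyoxal content shifts as much. Well diffusion is only the better choice if they want phenol-equivalent ratings like those on labels, and then I'd send the best few to a testing lab.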